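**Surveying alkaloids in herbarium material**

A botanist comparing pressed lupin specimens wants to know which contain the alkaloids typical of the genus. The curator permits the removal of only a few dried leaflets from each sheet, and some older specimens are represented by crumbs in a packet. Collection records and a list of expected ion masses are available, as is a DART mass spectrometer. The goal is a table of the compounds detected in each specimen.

The crumbs would obviously blow about in a gas stream, but an intact leaflet invites the use of forceps. It too is a contamination risk. Hot helium can scorch brittle tissue and carry flakes into the inlet, where they may release alkaloids during the next specimen's run. The remedy for both materials is a filter-paper cone, whose pores pass desorbed molecules while the tissue stays behind. The paper probably spreads the heat as well.

Wear gloves, and take a 7 cm circle of qualitative cellulose filter paper weighing 80 g/m². Fold it into quarters, open a pocket and settle 10 mg of leaf into the point. Close it with clamping pressure only, avoiding adhesive and staples. A printed plastic frame with an open window is suitable, while a common clamp has yet to be tested.

Leave 3 cm between source outlet and inlet. Centre the loaded point on the gas axis, with the frame out of the flow, and set a height stop to reproduce that position. Begin in positive mode with helium at 3 L/min and 350 °C, a 50 V grid and a 30 s exposure. For powdered material, begin with 20 mg, 200 °C and 350 V.

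Before spending scarce specimens, run comparable expendable material in triplicate. Vary height and temperature until the faintest target consistently gives a signal-to-noise ratio above 3. Going beyond 400 °C or one minute risks damaging the cone and its contents.

Record an empty mounted cone under every condition, expecting ambient peaks around m/z 114.091, 149.023 and 279.159. Follow alkaloid-rich specimens with another blank, examine the interface for flakes and check for scorch marks. The protection has been judged mostly by eye on a single instrument, so confirm it locally.

Paper often costs sensitivity, especially for minor constituents. Enter missing alkaloids as "not detected", and use extraction with LC-MS/MS where traces or amounts matter.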